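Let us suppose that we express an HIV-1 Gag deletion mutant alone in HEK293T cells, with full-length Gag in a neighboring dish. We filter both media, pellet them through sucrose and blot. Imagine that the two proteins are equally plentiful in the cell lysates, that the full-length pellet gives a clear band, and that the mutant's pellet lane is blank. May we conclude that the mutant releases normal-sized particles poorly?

We may. You need microscopy when a band is offered as proof of assembly, because Gag without its capsid N-terminal domain yields a band from these cells even though they show membrane patches and no recognizable particles. Here, however, we have no band to misread. Particles of normal size would have crossed the filter and reached the bottom of the tube. The lysate tells us that the mutant was made, and the control tells us that the procedure worked. So we report poor release of normal-sized particles on the strength of the blot.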